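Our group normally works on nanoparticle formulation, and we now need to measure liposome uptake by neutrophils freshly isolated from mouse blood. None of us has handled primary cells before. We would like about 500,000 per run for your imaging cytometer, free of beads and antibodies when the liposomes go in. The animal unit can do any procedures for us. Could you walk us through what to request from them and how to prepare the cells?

I'd use pooled blood and a mouse neutrophil negative selection kit validated for blood, which magnetically removes other cells and leaves yours unlabelled. Expect roughly 100,000 to 300,000 neutrophils per mouse, so budget four or five mice per run until you know your yield.

1. Request terminal cardiac bleeds under anaesthesia from adults of one strain and sex, aged 8 to 12 weeks. Ask for 0.7 to 1 mL each, mixed immediately with EDTA, and confirm that their approval covers your study.
2. Keep the blood at room temperature, discard clotted samples and start within an hour.
3. Lyse red cells in about ten volumes of ammonium chloride buffer for 5 to 10 minutes, or as the kit directs.
4. Spin at 300 g for five minutes and wash in calcium- and magnesium-free PBS with 2% fetal bovine serum and 1 mM EDTA.
5. Run the kit and keep the unbound fraction. Count it and stain a spare aliquot for Ly6G, CD11b and viability, aiming for about 90% purity and 95% viability.
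6. Resuspend at one million per mL in RPMI with serum, rest for 15 minutes, and add fluorescent liposomes for 15 to 60 minutes at 37°C. Keep the serum consistent, using fresh mouse serum if complement matters.
7. Wash cold, stain for Ly6G and viability, and bring each sample in about 30 to 50 µL. Include untreated cells, single-colour controls and a 4°C incubation to help distinguish surface binding from uptake.

Neutrophils activate easily and cannot be usefully frozen, so use them within a few hours, never vortex them, and keep everything low in endotoxin, including the liposomes.

Mouse neutrophils often carry bound platelets, which can lower recovery. If yields are poor and many neutrophils in the starting blood stain for the platelet marker CD41, ask the unit about depleting platelets with anti-GPIbα antibody (about 2 µg/g intravenously) the day before bleeding. Check against isotype-treated donors that this improves yield without changing activation or uptake.

Ask for the femurs and tibias too, as marrow provides millions of somewhat less mature neutrophils for practice. If purification proves limiting, add liposomes to heparinised whole blood, then lyse and stain afterwards.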